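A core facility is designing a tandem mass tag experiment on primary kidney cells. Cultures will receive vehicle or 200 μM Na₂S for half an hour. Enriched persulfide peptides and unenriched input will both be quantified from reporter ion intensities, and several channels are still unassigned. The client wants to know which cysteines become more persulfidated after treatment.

A site's reporter signal reflects its resting persulfidation, B, plus any treatment-induced change, D. With a loading factor L, the treated-to-vehicle ratio is R = L × (B + D)/B.

Non-cysteine input peptides cannot be persulfidated, so their median ratio estimates L. Dividing gives R/L = 1 + D/B. A site can thus be identified through B alone, whereas induction requires a corrected ratio above one.

Nothing guarantees an appreciable D, since sulfide cannot directly modify reduced thiols. A brief pulse can leave D near zero at almost every measured site, even when polysulfide or hours of slow donor raises most. Yet laboratories differ, and 1 to 24 hours of sulfide salt can raise total signal in some cells. Because the cause of this difference is untested, D must be measured in these kidney cells.

A failed enrichment can also give ratios near one, so the design needs a treatment expected to make D large. Pilot vehicle and Na₂S with the polysulfide Na₂S₄, at matching dose and time, in the spare channels. If polysulfide alone shifts, sulfide induction is undetectable under these conditions. If both shift, proceed, and if neither does, troubleshoot.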